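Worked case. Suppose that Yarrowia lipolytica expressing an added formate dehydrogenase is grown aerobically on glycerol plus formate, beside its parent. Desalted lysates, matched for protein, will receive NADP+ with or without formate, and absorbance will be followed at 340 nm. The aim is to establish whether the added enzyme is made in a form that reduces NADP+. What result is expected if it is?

An extra source of reducing power is operating here in cells with hindered respiration. Such a change can bring damage along with benefit, and any readout that sums them may show nothing. On formate, an NADPH-producing enzyme can raise reactive oxygen species enough to hide a growth gain, although reports conflict and a growth study would need to check its own strain.

That cancellation requires growth to be the outcome. This question concerns catalysis in an extract, where NADPH formation is observed directly, however well the culture grew.

Run the ordinary assay. Subtract the rate without formate, convert using 6.22 per mM per cm, and expect more activity per milligram in the engineered lysate than in the parent's.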